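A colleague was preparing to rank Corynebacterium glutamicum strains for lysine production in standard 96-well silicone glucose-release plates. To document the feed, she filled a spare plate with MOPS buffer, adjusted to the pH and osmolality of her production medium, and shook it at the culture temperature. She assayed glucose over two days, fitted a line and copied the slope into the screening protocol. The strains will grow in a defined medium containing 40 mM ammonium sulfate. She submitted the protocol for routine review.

The slope is probably about twice the feed her cultures will receive. Matching osmolality is sensible for an osmotically driven system, but her medium contains 80 mM ammonium and her buffer contains none. In the standard matrix, ammonium cuts assayable glucose delivery by roughly half, reaching its full effect near 20 mM. Ammonia possibly converts some glucose inside the silicone into products the assay misses. Whether cells can use those products is unknown.

She should redo the work as follows.

1. Fill the same plate type with sterile production medium, ammonium sulfate included. Sample three separate wells at each time across the run, and correct for evaporation by weighing.

2. Fit glucose mass to m = v × t + m0. The slope v is the feed rate, and the intercept m0 must stay because it represents the early burst. Omit values above about 13 mg, where the curve saturates.

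3. Treat that medium as the reference, and change one factor at a time to find the plate's sensitivity. Expect faster delivery with lower osmolality, higher temperature or marked acidity, but little change between pH 6.5 and 8.

4. Predict other conditions with m = v_ref × Π(v_i / v_ref) × t + m0. Here v_ref is the reference rate, v_i is the rate with only factor i changed, and Π means multiplying the ratios.

5. Test combinations kept out of the fit, looking for agreement within the roughly 10% well-to-well tolerance. Any acidic, ammonium-free variant needs direct measurement, since the two effects may interact.

6. With cells present, verify near-zero residual glucose and a low oxygen transfer plateau once the batch phase ends.

The protocol should name the plate and medium to which the fit applies. It will not transfer directly to complex broth, or to the high-release silicone, which is almost unaffected by ammonium, pH and osmolality.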